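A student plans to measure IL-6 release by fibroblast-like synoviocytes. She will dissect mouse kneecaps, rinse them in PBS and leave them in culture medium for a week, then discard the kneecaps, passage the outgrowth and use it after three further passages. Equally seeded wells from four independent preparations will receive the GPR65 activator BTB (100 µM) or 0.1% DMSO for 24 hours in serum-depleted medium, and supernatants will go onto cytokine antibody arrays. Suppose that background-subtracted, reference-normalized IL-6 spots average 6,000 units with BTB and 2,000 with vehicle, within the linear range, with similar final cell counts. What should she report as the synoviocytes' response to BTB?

I first wonder which cells are making the IL-6. A kneecap carries cartilage, bone and macrophages as well as attached synovium, and macrophages express GPR65. However, explant outgrowth followed by repeated passage strongly favours fibroblasts. A small residual population would have to supply twice the whole culture's baseline output to explain this increase, which seems unlikely at this passage. Staining for cadherin-11 and CD68 would document the culture's identity.

Next I ask whether 100 µM BTB in depleted serum could simply injure the cells and spill their contents. Fibroblasts secrete IL-6 as they make it and store little, so leakage is a poor explanation for a tripling. Similar final counts also argue against substantial death or extra growth. With the spots normalized and within the linear range, I can take their ratio as a reasonable estimate of relative accumulation.

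I would report that 100 µM BTB for 24 hours increased IL-6 release from cultured mouse fibroblast-like synoviocytes about threefold over vehicle, as measured by antibody array (6,000 versus 2,000 units, four independent preparations), with similar cell numbers. This is a relative measure of the response to BTB, and absolute concentrations or dependence on GPR65 would be separate measurements.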